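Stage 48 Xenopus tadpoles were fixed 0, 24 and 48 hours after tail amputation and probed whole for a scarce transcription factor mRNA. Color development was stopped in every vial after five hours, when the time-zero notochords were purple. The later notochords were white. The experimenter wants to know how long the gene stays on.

**1. Has expression ended by 24 hours?**

That remains unknown. Epithelium has covered the cut by then, restricting reagent entry into the notochord.

**2. Which specimens should determine the staining conditions?**

The healed ones should, since conditions sufficient for an open stump can miss transcripts in a sealed one.

**3. What should the experimenter try on those specimens?**

Give them 15 minutes of proteinase K, wash for 10 minutes each time in PBS with 0.2% Tween, and leave them about 24 hours in BM Purple with levamisole, watching sense controls for background.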